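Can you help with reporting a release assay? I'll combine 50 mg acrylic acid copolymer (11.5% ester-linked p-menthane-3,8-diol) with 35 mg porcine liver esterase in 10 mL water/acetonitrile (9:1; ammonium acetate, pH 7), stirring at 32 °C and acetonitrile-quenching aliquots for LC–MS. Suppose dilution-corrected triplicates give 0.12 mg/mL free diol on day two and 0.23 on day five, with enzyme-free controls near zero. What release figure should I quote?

The straightforward figure is about 40% release at five days. Taking the 11.5% loading as diol by mass, 50 mg of polymer carries 5.75 mg, so complete release into 10 mL would give 0.575 mg/mL. Your 0.12 mg/mL on day two is then 21%, and 0.23 mg/mL on day five is 40%. With the enzyme-free controls near zero, that release is attributable to the esterase preparation.

What could undo this reading is the enzyme dying during five days at 32 °C in 10% acetonitrile, so that 40% merely marks where it stopped working. If that happened early, you would see little further release after day two. Instead, the concentration nearly doubles. The average rate does fall, from roughly 0.060 to 0.037 mg/mL per day, but some slowing is expected as bound diol is used up. A rough first-order extrapolation from day two, with fully stable enzyme, predicts about 44% on day five, close to your 40%. That small gap could reflect modest activity loss or less accessible ester groups, and neither changes the amount you measured. Enzyme stability would matter more if you were claiming an intrinsic rate constant or a maximum releasable fraction, but cumulative release under stated conditions requires neither claim.

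So the 40% figure holds. I would write: "Incubation with porcine liver esterase (3.5 mg/mL; polymer 5 mg/mL) in 9:1 water/acetonitrile at pH 7 and 32 °C released approximately 21% of the bound p-menthane-3,8-diol after two days and 40% after five days (n = 3), with negligible release in enzyme-free controls." Add the standard deviations from your triplicates, and present day five as the last time point measured, since the data show no plateau.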